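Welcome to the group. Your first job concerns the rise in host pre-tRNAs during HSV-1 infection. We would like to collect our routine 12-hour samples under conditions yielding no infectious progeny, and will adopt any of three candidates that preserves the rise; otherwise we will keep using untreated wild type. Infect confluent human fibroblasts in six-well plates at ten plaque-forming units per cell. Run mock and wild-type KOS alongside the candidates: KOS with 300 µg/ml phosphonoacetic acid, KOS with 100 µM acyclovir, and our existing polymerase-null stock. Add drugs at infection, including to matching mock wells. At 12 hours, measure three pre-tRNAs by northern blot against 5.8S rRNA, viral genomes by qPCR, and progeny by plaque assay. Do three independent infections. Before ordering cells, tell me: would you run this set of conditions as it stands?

All three candidates let the virus enter, deliver its tegument and express immediate early and early proteins, then stop it at DNA synthesis. They could therefore fail together if the pre-tRNA rise needs replicated genomes or abundant late proteins. That would be a weakness in a search for any workable block, but the task is to judge these three, and a shared failure has a stated consequence, which is to keep untreated KOS. Nor are they redundant. Phosphonoacetic acid inhibits the polymerase directly, acyclovir terminates chains after activation by viral thymidine kinase, and the mutant lacks the enzyme, so leakiness and side effects can differ.

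The fibroblasts might respond to the drugs themselves, but the treated mocks would reveal that, and confluent cells have little DNA synthesis to disturb. Mock cells activate very little acyclovir, which makes that control imperfect, although the drug-free mutant provides an independent comparison. Host shutoff could undermine a messenger RNA reference, whereas mature 5.8S rRNA is abundant and long-lived. At ten plaque-forming units per cell, virtually every cell is infected at the outset, so blocked spread will not dilute the signal. Substantial drug escape or replication by rescued virus in the mutant stock should appear in the genome and plaque measurements.

The remaining difficulty is that some inoculum stays outside the cells and may still be infectious at 12 hours. Once diluted away from the drug, those particles would form plaques just as progeny do, and a complete block could look leaky. This affects handling and does not call for another candidate.

The set of conditions should be run as it stands, with high confidence that it will settle the choice, whichever way the pre-tRNAs respond. Give all wells, including mocks, a brief citrate wash after adsorption, restoring drugs immediately, and titre a parallel sample at about three hours so that the 12-hour plaques can be judged against residual input.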